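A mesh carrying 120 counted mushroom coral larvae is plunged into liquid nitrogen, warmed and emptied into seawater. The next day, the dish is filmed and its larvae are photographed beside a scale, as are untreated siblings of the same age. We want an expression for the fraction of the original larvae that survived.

Vitrified larvae can apparently split into normal-looking swimmers. If L originals each leave k swimmers on average, the count is S = kL, so S/120 overstates L/120 by the factor k.

Those pieces share their parent's tissue, averaging at most about 1/k of its volume. Length barely reveals this, since one third the volume leaves 70% of the length.

Therefore, count only normally shaped, forward swimmers, and compare their volumes with the siblings', using V = (4/3)π × (length/2)² × (width/2). If the median has fallen markedly, S/120 is only an upper bound on survival.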